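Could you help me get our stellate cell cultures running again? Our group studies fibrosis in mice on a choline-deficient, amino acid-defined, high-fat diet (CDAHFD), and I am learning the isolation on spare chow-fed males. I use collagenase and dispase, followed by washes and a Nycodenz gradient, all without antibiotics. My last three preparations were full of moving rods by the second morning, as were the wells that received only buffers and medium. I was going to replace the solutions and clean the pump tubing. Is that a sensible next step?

Yes, it is. There is a circumstance in which cleaning would not be enough. Livers from mice fed CDAHFD for a few months can bring bacteria into the preparation, probably from the gut. The sign is that diet cultures spoil while chow cultures and blanks stay clear, and the remedy is antibiotics in each buffer from the digestion on.

Your animals ate chow, however, and bacteria grew in wells that never received tissue. That points to your reagents, equipment or handling, so I would follow the ordinary plan.

1. Discard the affected plates, and clean the hood, incubator and water bath.
2. Incubate a sample of each old solution in fresh antibiotic-free medium, alongside medium alone, to look for the source.
3. Make and filter new solutions, including the enzymes and Nycodenz. Sterilize your instruments and replace or sterilize the tubing.
4. Run a mock isolation without a liver, and watch those wells for several days.
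5. Once they stay clear, repeat your existing protocol on one mouse.

Adding antibiotics to these buffers could simply hide the fault.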